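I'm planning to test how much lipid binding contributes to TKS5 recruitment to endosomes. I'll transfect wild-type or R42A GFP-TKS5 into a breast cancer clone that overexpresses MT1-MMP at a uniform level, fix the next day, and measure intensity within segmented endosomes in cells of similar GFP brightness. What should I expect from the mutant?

Uneven MT1-MMP levels could drive differences in recruitment, but your uniform clone removes that concern.

You are also reading one function's importance from a mutation, which overestimates it if a second function fails along with it. Disabling a protein's export motif, for example, can also cost it a nearby sugar in cell-free translation. TKS5 has this problem in the familiar R42A/R93A mutant, because R93A abolishes MT1-MMP association and recruitment while largely sparing lipid binding.

Your construct leaves arginine 93 intact. R42A loses detectable phosphoinositide binding and retains MT1-MMP association in cells like yours, so it suits the question.

Expect clearly labelled endosomes, slightly dimmer than with wild type. Run the comparison as planned, and read a small decrease as a modest lipid contribution in this clone.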